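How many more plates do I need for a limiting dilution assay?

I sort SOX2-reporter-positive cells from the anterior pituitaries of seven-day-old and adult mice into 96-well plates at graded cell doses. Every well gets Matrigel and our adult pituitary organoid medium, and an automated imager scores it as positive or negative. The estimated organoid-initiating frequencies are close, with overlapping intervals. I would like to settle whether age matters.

Spend the extra plates on another medium. Limiting dilution estimates the fraction of cells that grow under your conditions, and the full adult cocktail inhibits neonatal cells. Sorting and automated scoring do nothing to remove that bias toward equal frequencies.

Run duplicate dilution series from every sort, adults included. Give one your present medium and the other your base plus only RSPO1, EGF, SB202190 and cholera toxin, at unchanged doses. Do at least three independent sorts per age and score after the same interval.

For each condition, estimate the frequency f from P(negative well) = exp(−f × cells per well). Test age by medium using a binomial model with a complementary log-log link, log cell dose as an offset, and sort as a random effect. You already sorted for SOX2, so do not correct again for stem cell abundance.

Expect a much higher neonatal frequency and little adult change. If both hold, base your conclusion on the simpler medium. Pilot it first, because the supporting evidence is sparse and comes from dome cultures.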